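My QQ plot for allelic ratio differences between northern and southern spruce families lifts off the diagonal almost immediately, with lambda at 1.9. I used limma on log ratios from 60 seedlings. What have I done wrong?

Most likely you have treated related seedlings as independent replicates. Siblings share regulatory haplotypes, and region is a property of the family, so your effective sample size is closer to the number of families than to 60. Here is what I'd check, in order:

1. Account for family. Use duplicateCorrelation with family as the block and pass both the block and consensus correlation to lmFit. Better still, use dream with a random family effect, which lets that correlation vary among genes.
2. Check what the ratio means. Include only heterozygotes at each site, preferably genotyped from DNA. In outbred spruce, the reference allele is not consistently linked to the higher expressing haplotype, so without known phase, compare the magnitude of imbalance while allowing for depth.
3. Look for mapping bias and batch effects. One region may be closer to the reference, and collapsed paralogues are common in spruce. Compare mean reference fractions by region, apply WASP filtering, and drop sites with excess heterozygosity or depth. Include batch if it shows in a PCA.
4. Allow for count noise. Log ratios from few reads are unstable, which matters especially if depth differs by region. Require about 20 informative reads per observation and use precision weights, or fit a beta-binomial model with a random family effect in glmmTMB.

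The quickest diagnostic is to average the log ratios within families and rerun limma. If lambda falls towards 1, relatedness is the likely explanation. Also rerun your original analysis a few hundred times, shuffling region labels among whole families. If those lambdas are often near 1.9, the test is miscalibrated. If they stay near 1, you have a regional difference, either technical or biological. In that case, plot region against collection order, since two alleles may respond differently to time of day. Add order to the model if the regions overlap, and treat the comparison as confounded if one was collected after the other.

Inflation that survives these checks may be real, because widespread small regulatory differences also lift a QQ plot early, so don't simply divide by lambda. With only two or three families per region, report effect sizes and treat the ranking as exploratory.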